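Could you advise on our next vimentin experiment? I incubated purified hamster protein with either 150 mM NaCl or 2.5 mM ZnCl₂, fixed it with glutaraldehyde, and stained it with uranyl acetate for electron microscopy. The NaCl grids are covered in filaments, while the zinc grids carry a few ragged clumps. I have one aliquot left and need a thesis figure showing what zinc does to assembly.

Your grids may be missing the product. Zinc can form huge vimentin bundles that barely appear by negative staining, possibly because they wash away, although this is untested. Assemble that last aliquot directly on a glass slide, mixing 5 µL of 10 µM protein with 5 µL of 5 mM ZnCl₂. Cover it, keep it wet for 15 minutes at room temperature, and search wide fields by differential interference contrast without washing. Include protein-only and zinc-only slides. Keep your electron micrographs for the NaCl panel, since light cannot resolve single filaments.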